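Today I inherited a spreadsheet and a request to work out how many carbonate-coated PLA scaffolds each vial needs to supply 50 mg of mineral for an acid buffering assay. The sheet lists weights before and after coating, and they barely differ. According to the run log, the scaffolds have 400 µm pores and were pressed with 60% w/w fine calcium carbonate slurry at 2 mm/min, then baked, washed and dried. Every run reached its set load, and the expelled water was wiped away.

Dividing 50 mg by these tiny gains would have me filling vials with almost bare plastic. The entry that matters is 2 mm/min. Such slow pressing in a draining mould gives scant coating, probably because the slurry loses water and thickens before it gets inside. Neither wide pores nor reaching the load rules that out.

Before fixing a count, I will remake some scaffolds at 100–200 mm/min, running straight to the same force after confirming that it is below yield. I will correct any overshoot on a spare by lowering the trigger. Slurry and baking will stay unchanged, with the powder left packed around each piece. After cooling, 30 minutes of sonication in water and drying, I expect gain divided by final mass to be roughly 6–8%.

The size of the slow-pressing penalty is not established, so I cannot predict the improvement from the old weights. I will weigh the new batch and section one piece to see the interior. The number per vial is then 50 mg divided by the new mean gain in milligrams.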